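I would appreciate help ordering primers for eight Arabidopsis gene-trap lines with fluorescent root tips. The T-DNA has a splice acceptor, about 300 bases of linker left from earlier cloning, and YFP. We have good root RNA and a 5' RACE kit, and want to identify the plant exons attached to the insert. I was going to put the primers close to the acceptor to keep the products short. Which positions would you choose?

Put all three antisense primers inside YFP. Your long linker could contain a cryptic acceptor close to the reporter. If the plant uses it, the roots may still glow although your proposed primer sites have been spliced out. You would get empty lanes, or amplify a rare transcript spliced as designed and mistake it for the main one.

1. Measure from the YFP start codon. Begin with a reverse transcription primer at 200–300, an outer primer at 120–180 and an inner primer at 50–100, avoiding sequence shared with any other fluorescent marker present.
2. Sequence the products, including any that look too small to contain the linker.
3. Trace each sequence backward from YFP to where it leaves the cassette. Remove the cassette portion and map the rest.
4. Look for a cassette AG immediately before the junction and a splice donor at the plant exon's end. Verify a correctly oriented downstream insertion by flanking PCR.

This precaution is extrapolated from limited evidence outside plants. Comparing junctions among your lines will reveal what your linker actually does.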